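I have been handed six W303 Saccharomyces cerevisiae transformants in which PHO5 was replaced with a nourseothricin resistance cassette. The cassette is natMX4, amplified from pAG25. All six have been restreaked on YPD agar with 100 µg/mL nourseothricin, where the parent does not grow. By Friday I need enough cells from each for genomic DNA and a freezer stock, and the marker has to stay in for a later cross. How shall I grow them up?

Does anything here argue against selective overnights? I would avoid them if these strains carried a SAT1-flipper with FLP under the Candida albicans MAL2 promoter. S. cerevisiae with that cassette grows poorly in nourseothricin broth and should be expanded on selective plates. But my marker is natMX4, which is stable and brings no recombinase with it, so ordinary liquid selection is right. I will pick each clone into 5 mL of YPD with 100 µg/mL nourseothricin, shake overnight at 30 °C, freeze some in 15% glycerol and extract DNA from the rest.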